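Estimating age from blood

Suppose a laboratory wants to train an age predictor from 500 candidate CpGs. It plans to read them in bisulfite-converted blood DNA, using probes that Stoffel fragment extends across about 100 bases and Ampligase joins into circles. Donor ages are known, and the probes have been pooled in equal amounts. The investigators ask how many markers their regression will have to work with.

The answer is roughly half, provided capture works well. A predictor learns nothing from empty circles, and supplying the generous dNTP concentration that enzyme kinetics recommends can sharply reduce reads containing genomic inserts. Begin instead at 5–50 nM, allowing 16 hours near 50 °C. This does not hold in every laboratory, so check by sequencing trial libraries made with 5, 50 and 500 nM at both 50 and 53 °C. Select for insert fraction first and target coverage second, then train on the covered markers. If every candidate is essential, consider multiplex amplicon sequencing.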